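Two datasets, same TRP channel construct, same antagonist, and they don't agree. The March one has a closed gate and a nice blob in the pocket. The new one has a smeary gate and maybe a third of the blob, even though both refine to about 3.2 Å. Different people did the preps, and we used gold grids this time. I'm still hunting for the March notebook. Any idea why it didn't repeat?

My best bet is lower antagonist occupancy in the new prep, which would explain both the weak blob and the mobile gate. In order, I'd suspect:

1. Less drug reached the channel. Compare stocks, concentrations and whether it was present after size exclusion.
2. Detergent or lipid differed. Extra micelles soak up hydrophobic drugs, and lipids can compete for the pocket, so match March's conditions.
3. Processing mixed different states. Run both datasets identically, with symmetry expansion and focused classification around the pocket and gate.

Start with that reprocessing, since it needs no notebook and may recover a bound class. Gold alone is an unlikely culprit. Next time, keep fresh antagonist in the final buffers and top up to 50 to 100 µM, solubility permitting, 30 minutes before freezing.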